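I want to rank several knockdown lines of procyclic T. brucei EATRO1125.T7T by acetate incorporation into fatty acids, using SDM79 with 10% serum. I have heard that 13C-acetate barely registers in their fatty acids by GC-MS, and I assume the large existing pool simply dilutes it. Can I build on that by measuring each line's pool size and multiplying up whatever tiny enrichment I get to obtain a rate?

In these cells, 14C-acetate enters fatty acids and sterols about equally, yet carbon-13 GC-MS detects label only in sterols. Dilution is just one possible explanation. The assays differ in label position and readout, so GC-MS might miss labelled molecules, or the 14C rate might be overestimated. Even if you are right, multiplying an enrichment indistinguishable from background gives only an upper bound. Feed [1-14C]acetate, separate the fatty acid methyl esters by thin-layer chromatography, and rank your lines by incorporation per hour per cell against reference cells run alongside.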